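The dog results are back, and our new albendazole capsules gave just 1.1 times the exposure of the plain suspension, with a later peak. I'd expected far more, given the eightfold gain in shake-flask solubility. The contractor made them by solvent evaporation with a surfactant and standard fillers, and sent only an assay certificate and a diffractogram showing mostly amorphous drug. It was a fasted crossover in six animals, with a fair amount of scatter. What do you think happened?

Most likely the drug dissolved in the stomach, then precipitated in the intestine. Albendazole is a weak base, and shake-flask solubility says little about surviving that transition. The later peak also suggests slow release from a capsule plug or the granules themselves, even with amorphous drug. Recrystallisation during storage comes third.

Run acid-to-FaSSIF dissolution at a realistic dose-to-volume ratio on intact capsules, emptied contents and suspension. A spike then collapse calls for a precipitation inhibitor such as HPMCAS. If only intact capsules lag, add disintegrant. Repeat the diffractogram, and request the full composition and drying records. If emptied contents also lag and were dried with microcrystalline cellulose, compare them with a dry blend and a batch with cellulose added afterwards, since drying with it can slow or speed release unpredictably.

Six variable dogs could also hide a modest gain, so examine the paired albendazole sulfoxide AUC ratios and their confidence interval. Fasted dogs have erratic gastric pH, so consider pentagastrin pretreatment next time, once a formulation clearly wins in vitro.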